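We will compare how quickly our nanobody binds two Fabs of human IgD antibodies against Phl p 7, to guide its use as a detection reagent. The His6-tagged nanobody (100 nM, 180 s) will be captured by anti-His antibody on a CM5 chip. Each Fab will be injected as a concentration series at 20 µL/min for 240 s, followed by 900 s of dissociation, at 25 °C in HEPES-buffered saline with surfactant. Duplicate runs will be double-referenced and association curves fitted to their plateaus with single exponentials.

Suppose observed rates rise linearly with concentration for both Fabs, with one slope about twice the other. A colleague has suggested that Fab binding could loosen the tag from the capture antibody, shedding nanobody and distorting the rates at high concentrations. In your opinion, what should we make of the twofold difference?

Take the difference as real: under these conditions, one Fab binds the nanobody with about twice the association rate constant of the other. For simple binding, the observed rate equals kon times concentration plus koff, so the slopes compare kon directly, provided the Fab concentrations are accurate.

For shedding to explain the result, it would have to add a large, concentration-dependent term for one Fab in particular. That is unlikely, since both Fabs meet the same nanobody held by the same tag, and a terminal tag normally sits well away from the binding loops. Even if bound Fab did weaken capture, the complex would leave at its own first-order rate, which would not keep rising with Fab concentration. Substantial loss would show as curves that peak and sag during injection, whereas your fits run to plateaus and give straight lines for both Fabs. Ordinary capture drift is largely removed by double referencing.

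Report the two slopes with their uncertainties. For detection, twofold is a modest difference: at equal concentrations, the slower Fab initially binds about half as fast.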